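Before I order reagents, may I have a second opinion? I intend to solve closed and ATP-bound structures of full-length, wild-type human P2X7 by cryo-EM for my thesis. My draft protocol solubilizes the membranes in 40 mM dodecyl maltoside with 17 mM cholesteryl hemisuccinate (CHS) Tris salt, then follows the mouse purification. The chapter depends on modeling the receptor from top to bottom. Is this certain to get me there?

That extraction does give maps with the cytoplasmic domain for your protein in both states, though no recipe guarantees an individual batch. It is the right choice because human P2X7, unlike mouse or rat, can show little density there when prepared with low CHS, even as everything else resolves. Treat 17 mM as a working amount, since the minimum and optimum are still open questions.

Order the reagents, use the roughly doubled CHS for solubilization only, and keep the mouse buffers afterward, just as you have drafted.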